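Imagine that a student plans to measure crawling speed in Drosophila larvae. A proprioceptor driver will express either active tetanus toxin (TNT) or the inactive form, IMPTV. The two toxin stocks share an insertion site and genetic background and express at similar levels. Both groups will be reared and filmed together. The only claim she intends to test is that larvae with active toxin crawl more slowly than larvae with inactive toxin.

Question 1. When does an IMPTV control need a non-expressing group beside it?

It needs one when the aim is to measure normal behavior or the total deficit. Larvae expressing IMPTV under R58F10-GAL4, for instance, are less attracted to dilute synthetic pheromones than non-expressing larvae, so they give too low a figure for normal attraction.

Question 2. Does that concern affect this student's claim?

It does not. She is comparing active with inactive toxin and says nothing about normal speed. Her groups share the driver, insertion site and background, and they make similar amounts of protein. Any slowing from those shared features is present on both sides of the comparison. The groups differ in whether the toxin can cleave synaptobrevin, which is exactly what she wants to test.

Question 3. How should she proceed?

She should obtain one mean speed per larva, subtract the TNT group mean from the IMPTV group mean, and calculate a confidence interval. Her two genotypes suffice. If the interval lies above zero, she should conclude that active toxin slows crawling relative to inactive toxin.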